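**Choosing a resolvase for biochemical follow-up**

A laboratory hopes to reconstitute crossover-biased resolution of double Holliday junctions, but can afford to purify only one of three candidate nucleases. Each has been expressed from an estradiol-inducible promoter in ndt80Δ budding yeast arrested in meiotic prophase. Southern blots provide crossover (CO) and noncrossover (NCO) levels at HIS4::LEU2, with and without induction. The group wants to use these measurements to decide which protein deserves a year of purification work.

The choice requires a trustworthy product ratio, which these blots cannot supply. Arrested ndt80Δ cells continue to form double-strand breaks and repair many as NCOs. An induced nuclease probably cuts the young intermediates as well as the accumulated junctions, displacing NCOs that still appear in the uninduced control. Subtracting that control undercounts the enzyme's NCOs. Although this explanation is inferred, the distortion can make an unbiased enzyme appear to yield almost nothing but COs. Each candidate should be measured again after breakage has stopped.

1. Introduce REC104-FRB, RPL13A-FKBP12, fpr1Δ and tor1-1, allowing rapamycin to remove a break-forming protein from the nucleus. Do not suppress background by eliminating Sgs1 throughout meiosis, because crossover-designated junctions need it to form efficiently.
2. Sporulate until Zip1 staining shows full synapsis in 80–85% of cells, typically seven hours. Divide the culture between 1 µg/mL rapamycin and vehicle.
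3. Wait about an hour for breaks to subside. Establish this interval in a pilot, since everything else depends on it. Junctions, COs and NCOs must plateau with rapamycin alone, while NCOs keep rising with vehicle. If there is no plateau, check depletion and postpone induction.
4. Sample both cultures, divide each between 4 µM β-estradiol and vehicle, and collect through twelve hours.
5. Measure junctions in psoralen-crosslinked, XhoI-digested DNA. Two-dimensional gels should show mainly interhomolog double junctions that disappear as products form.
6. Quantify products as percentages of lane signal after XhoI and NgoMIV digestion. Within the doubly treated culture, calculate (final CO − CO at induction) / (final NCO − NCO at induction).
7. Induce Cdc5 in a matched mus81Δ strain as a CO-biased reference.

Purify a candidate whose ratio stays well above one. If all approach one, none qualifies. A single hotspot cannot support a ranking based on small differences, and the ratio describes action on accumulated junctions rather than an enzyme's overall role in normal meiosis.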